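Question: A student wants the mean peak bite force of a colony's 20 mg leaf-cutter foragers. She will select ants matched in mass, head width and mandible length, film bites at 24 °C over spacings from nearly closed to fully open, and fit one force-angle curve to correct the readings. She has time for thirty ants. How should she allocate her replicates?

Model answer: The allocation depends on whether one curve can stand for every animal. Forcing a common parameter on groups that really differ pushes the mismatch into the other estimates. With jaws, the optimal opening angle probably varies with body size, so a shared curve can miscorrect small and large workers and tilt a scaling exponent the wrong way. A scaling project would therefore need enough ants to locate an optimum in each size class.

That bias needs differences in size, and these ants are matched in both mass and jaw dimensions. Nor is the curve borrowed from workers of another size.

She should treat all thirty as one group, spread them across the spacings, and fit the single curve as planned. She can then average corrected bites within each ant and report the mean and confidence interval, with ants as the replicates.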